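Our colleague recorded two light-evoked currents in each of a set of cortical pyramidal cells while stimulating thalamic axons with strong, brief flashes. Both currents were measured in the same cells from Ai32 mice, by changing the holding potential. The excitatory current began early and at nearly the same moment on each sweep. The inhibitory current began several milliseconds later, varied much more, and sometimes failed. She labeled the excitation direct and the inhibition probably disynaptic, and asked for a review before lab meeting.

Her reading is sound. A late current can mislead when a reporter-line response is judged against a benchmark from virally injected animals. The reporter's presumably lower ChR2 expression can postpone axonal firing, so a direct connection looks slow while its jitter remains low under strong light.

Here, both currents come from the same cells, with the same opsin-bearing axons driven by the same flash. Any delay due to the expression route is present in both and cancels when she subtracts one onset from the other. The remaining lag needs another explanation. The extra scatter and occasional failures also fit an interneuron that must reach threshold before it can inhibit the recorded cell, and the steady excitatory current argues against marginal illumination.

She should proceed with the ordinary analysis, reporting each cell's mean onset and single-sweep standard deviation for both currents and comparing them as pairs. No reporter adjustment is needed. The usual confirmation is to block ionotropic glutamate receptors, which should abolish the inhibition if it is feedforward.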